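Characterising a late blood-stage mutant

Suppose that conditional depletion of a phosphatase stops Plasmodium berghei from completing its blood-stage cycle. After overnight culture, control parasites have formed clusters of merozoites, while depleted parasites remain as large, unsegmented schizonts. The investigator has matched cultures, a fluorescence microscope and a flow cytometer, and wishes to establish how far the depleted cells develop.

Measure nuclear bodies, DNA foci and DNA content separately. Because chromosomes move apart within an intact envelope, an undivided nucleus can contain several fluorescent spots. Calling each spot a nucleus can make an almost complete failure of the last division look mild.

Count nuclear bodies on Giemsa smears every two hours until after controls mature, recording merozoites separately. At a matching late time, stain an aliquot with Hoechst 33342 for ten minutes at 37°C. Count "Hoechst foci" and measure schizont DNA content by flow cytometry. Start with 100 schizonts per stain and condition in each of three independent experiments, binned as 2–5, 6–10 and more than 10.

Compare mutant with control within each stain. When both counts are low, reduced DNA suggests unfinished replication, whereas normal DNA suggests impaired segregation. Normal DNA with many foci but few Giemsa nuclei suggests a failed final division. Normal values throughout point to segmentation alone.

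This interpretation rests on limited evidence, and crowded nuclei may merge on smears. Confirm it by imaging the nuclear envelope.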